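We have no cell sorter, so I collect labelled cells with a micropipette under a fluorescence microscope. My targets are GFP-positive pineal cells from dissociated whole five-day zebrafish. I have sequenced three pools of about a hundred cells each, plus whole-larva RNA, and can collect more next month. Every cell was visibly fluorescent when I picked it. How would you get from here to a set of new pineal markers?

The usual approach is to remove stress genes and take the largest fold changes, but that assumes every glowing cell was pineal. Digestive cells may autofluoresce or weakly express the reporter, so they can fool your eye as they can a sorter, and do so in every pool.

A gene confined to one cell type is enriched by about (s·x + b)/(r·x + b). Here s and r are that type's fractions of picked and whole-larva RNA, x is the gene's level in that type, and b is your pseudocount. Pancreatic enzyme transcripts are plentiful enough to approach s/r, while modest pineal transcripts are pulled towards one. A few wrong picks could thus supply all your best hits.

Start with the data you have.

1. Assign the leading genes to tissues. Set aside any group made by one unrelated organ, and flag genes that rise and fall with it between pools.
2. Find established pineal-restricted genes in the ranking. Search down to their level, even if it is well past the first hundred. A weak ratio for a broadly expressed gene does not mean pineal cells lack it.
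3. Test candidates across that span by in situ hybridization in intact larvae, expecting many to fail. Include promising stress-like genes, as resemblance alone does not make them artefacts. Running qPCR on the picked material would only measure the same mixture again.

Before collecting more, add two precautions. Their benefit is reasoned rather than demonstrated, so try them on a small batch.

4. Search a suspension from GFP-negative siblings using identical picking criteria. Divide its frequency of acceptable cells by the transgenic frequency to estimate the autofluorescent share, and pick more strictly if that is appreciable.
5. Image transgenic viscera for dim GFP, and assay a trial pool for elastase, trypsin and chymotrypsinogen by qPCR. If they are enriched, start from dissected heads or require a second label.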